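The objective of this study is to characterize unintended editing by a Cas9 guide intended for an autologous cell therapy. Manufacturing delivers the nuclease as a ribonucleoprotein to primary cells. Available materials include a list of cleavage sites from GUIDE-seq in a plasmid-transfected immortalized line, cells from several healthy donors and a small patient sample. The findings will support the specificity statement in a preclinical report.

**Candidates.** The panel will be the union of the GUIDE-seq list and a genome-wide homology search allowing up to three mismatches over the 19 PAM-proximal bases. A negative cell-line result will never exclude a candidate. Although plasmid delivery generally increases off-target activity, rare breaks escape tagging and site rankings vary between systems. Primary cells can thus be unedited at every experimental hit yet edited at a predicted site.

**Measurement.** All candidates will be deep-sequenced in the therapeutic cell type, using the manufacturing nuclease, dose and delivery. Matched controls will define site-specific background. Low signals will require confirmation in independent donors, including the patient where feasible.

**Follow-up.** Edited loci will be reassessed with high-fidelity Cas9, which must preserve on-target indels, viability and any template integration.

**Reporting.** We will give nomination methods, site counts for each nuclease and detection limits. Evidence on the relative yield of the two sources is sparse, so their results will be shown separately. The panel cannot exclude editing elsewhere, large deletions or rearrangements.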